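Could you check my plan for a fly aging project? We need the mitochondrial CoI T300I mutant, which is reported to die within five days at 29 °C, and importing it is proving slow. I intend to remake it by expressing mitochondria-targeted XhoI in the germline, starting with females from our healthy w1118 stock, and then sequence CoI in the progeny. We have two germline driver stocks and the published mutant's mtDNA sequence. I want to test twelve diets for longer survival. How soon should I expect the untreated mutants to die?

They will probably live about as long as controls if you use those mothers. T300I is lethal at 29 °C when another mitochondrial subunit, CoIII, has leucine at residue 109. Most stocks, including the w1118 that has been checked, have proline, which rescues it. Leucine is harmless alone, so neither donor health nor CoI sequencing will tell you which you have.

First sequence the whole mtDNA coding region of your own w1118 and both drivers, and compare each with the published mutant. The original donor was a germline driver, so one of yours may match. Choose the closest match that is homoplasmic for leucine 109, or obtain one.

If it is a driver, cross its females to males carrying the enzyme. Keep that maternal line throughout, because males cannot supply the variant later. Confirm both sites and homoplasmy in recovered lines, and backcross mutants and donor controls to one nuclear background.

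Pilot survival at 29 °C before preparing the diets. If adults outlive five days, recheck CoIII. Keep any proline line as a suppressed comparison and remake the mutant from a leucine donor.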